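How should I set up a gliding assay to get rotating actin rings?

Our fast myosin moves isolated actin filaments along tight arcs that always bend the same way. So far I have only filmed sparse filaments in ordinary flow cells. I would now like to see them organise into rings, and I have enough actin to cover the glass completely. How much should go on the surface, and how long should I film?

Aim for about 15 filaments/µm², near where collective motion begins. Covering the glass supplies more collisions, but crowding seems to hold filaments in streams aligned by perfusion, so rings become later and rarer well before saturation. Longer filming only partly compensates.

Include a trace of labelled actin and calculate density as labelled count ÷ (area × labelled fraction). Bind without ATP, wash, add ATP and film for 15–20 minutes, expecting mature rings at about ten. The target rests mainly on one motor, so also try densities on either side.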